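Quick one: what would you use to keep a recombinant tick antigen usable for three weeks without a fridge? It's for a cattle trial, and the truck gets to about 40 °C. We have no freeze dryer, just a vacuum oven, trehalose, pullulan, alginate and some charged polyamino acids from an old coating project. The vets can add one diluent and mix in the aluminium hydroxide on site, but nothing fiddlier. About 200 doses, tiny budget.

I'd vacuum dry it as a thin trehalose/pullulan film in multidose vials. Skip the alginate and polyamino acids, which complicate release and alum binding.

1. Exchange into 10 mM histidine or Tris at a pH the antigen tolerates, with about 10% trehalose and 2 to 5% pullulan. Avoid phosphate, which competes for alum.
2. Dispense ten doses in about 0.5 mL per wide sterile vial, filtering beforehand and making spares.
3. Dry at 25 to 30 °C, lowering the pressure gradually to prevent splashing, then hold full vacuum for 24 to 48 hours. Practise on blanks. Films must be brittle, as damp sugar softens at 40 °C.
4. Stopper immediately, crimp and seal in foil with desiccant. Carry them insulated and shaded.
5. Have the vets dissolve the film in saline, add the aluminium hydroxide, mix intermittently for 30 minutes and use it that session.

First hold vials at 45 °C for three weeks, then compare with refrigerated stock for soluble protein, ELISA reactivity and alum binding. Include plain liquid antigen, which may prove stable enough by itself.

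If films dissolve slowly, cut the pullulan. If they're tacky, dry thinner layers for longer. With no time to test, use a cooler with replenished ice packs, keeping the alum from freezing.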